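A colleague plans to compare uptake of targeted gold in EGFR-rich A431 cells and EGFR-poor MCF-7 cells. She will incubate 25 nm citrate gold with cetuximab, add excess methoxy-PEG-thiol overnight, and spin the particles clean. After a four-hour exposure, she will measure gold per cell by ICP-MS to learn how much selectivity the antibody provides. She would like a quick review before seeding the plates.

She risks dosing both lines with little more than PEG-coated gold. Unmodified cetuximab can be undetectable after this backfill and wash, even when added first. Labs get differing results, so she should spot EGFR on a membrane, block it, and probe it with her finished particles, using antibody-free gold as the control.

Strong binding above that control means she can keep her recipe. Otherwise, she should react cetuximab with the sulfur-terminated linker OPSS-PEG-SVA before adding it to bare gold, then backfill and wash, expecting to retain about half.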